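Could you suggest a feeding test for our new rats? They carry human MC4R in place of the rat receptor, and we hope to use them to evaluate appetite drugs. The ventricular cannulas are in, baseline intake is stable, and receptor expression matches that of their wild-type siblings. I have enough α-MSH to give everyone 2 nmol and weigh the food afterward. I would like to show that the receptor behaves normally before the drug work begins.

First find the smallest α-MSH dose that reliably reduces feeding in wild-type siblings, using threefold steps. Then give both genotypes vehicle, that dose, and five times that dose. Your 2 nmol could fully suppress feeding through a much less sensitive receptor. In mice, 40 and 200 pmol are tentative starting points, but rats need their own titration.

Test the genotype-by-dose interaction on baseline-normalized intake. A shortfall that disappears at the higher dose means reduced sensitivity. If both doses work maximally in everyone, go lower before calling the rats normal.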